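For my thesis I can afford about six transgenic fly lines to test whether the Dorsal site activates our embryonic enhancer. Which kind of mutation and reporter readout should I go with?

I'd use a substitution that destroys the Dorsal site, with a lacZ reporter read by RNA in situ hybridisation. Change two or three conserved bases in each half-site, which preserves spacing, and check that you haven't created a new motif or hit an overlapping Twist, Snail or Zelda site.

Integrate everything at one phiC31 landing site, such as attP2, so that one verified line per construct is enough. I'd spend the six this way:

- One carries the wild-type enhancer.
- Two carry different substitutions, since agreement argues against an accidentally created site.
- One carries the minimal promoter alone, to show background.
- Two stay in reserve for failed injections or for mutating additional Dorsal sites if the effect is weak.

If both substitutions abolish expression, consider using a spare line to delete the site with its surroundings, since local damage might disable an enhancer that can work without that region. Continued expression wouldn't rule out activation by Dorsal, because the deletion may also remove a repressor site.

Stain embryos aged two to four hours side by side, and score the width and intensity of expression blind in about 20 per line at nuclear cycle 14. Use HCR or smFISH if you expect a partial reduction. MS2 live imaging is better if timing is your question, whereas GFP fluorescence matures too slowly for this stage.

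You can also test the wild-type reporter in embryos from dorsal mutant mothers without buying another transgenic line. Dorsal is supplied maternally, so it's the mother's genotype that counts.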